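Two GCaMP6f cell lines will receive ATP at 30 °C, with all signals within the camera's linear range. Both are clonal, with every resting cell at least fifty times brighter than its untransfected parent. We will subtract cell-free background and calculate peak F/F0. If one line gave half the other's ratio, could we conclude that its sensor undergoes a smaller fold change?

Camera saturation cannot explain such a gap, because the signals stay in the linear range.

Dividing by baseline can mislead when much of that baseline is the sample's own light. This probably underlies the sevenfold smaller, normally timed responses of dim TH-Cre chromaffin cells, where weak expression is the first suspect and Sox10-Cre labels more evenly. It requires a faint sensor, however. Here autofluorescence supplies at most about 2% of baseline, far too little to halve a ratio. Your conclusion would hold, so proceed as drafted.

1. Subtract cell-free background from each trace.
2. Divide each peak by its resting fluorescence.
3. Compare the lines across independent cultures, and report the difference in fold change.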